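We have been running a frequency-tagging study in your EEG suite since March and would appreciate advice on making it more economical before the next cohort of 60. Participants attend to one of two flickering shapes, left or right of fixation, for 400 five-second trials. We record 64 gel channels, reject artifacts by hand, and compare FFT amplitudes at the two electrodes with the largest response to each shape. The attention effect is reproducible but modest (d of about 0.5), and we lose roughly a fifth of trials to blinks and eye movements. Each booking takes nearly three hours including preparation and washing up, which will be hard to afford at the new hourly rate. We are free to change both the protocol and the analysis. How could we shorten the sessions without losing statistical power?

I'd replace the two-electrode measure, since the attention effect can lie away from the peak, even ipsilateral to the shape. Check your existing data with a whole-scalp cluster permutation test of attended versus ignored. If the effect is displaced, fix those electrodes for the new cohort. Otherwise use a spatial filter, such as rhythmic entrainment source separation (RESS), which usually improves signal-to-noise and so needs fewer trials. Fit one per frequency, pooling attention conditions and cross-validating.

Then subsample your existing recordings at 150, 200 and 300 trials to see where d levels off. Sixty participants give about 97% power at d = 0.5, and halving the trials saves 17 minutes plus pauses.

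For the remaining time:

- Automate blink correction with ICA, add blink breaks and give fixation feedback. Keep rejecting gaze shifts.
- Try 16 to 20 mostly posterior electrodes, covering the attention effect and both peaks, plus EOG, probably your biggest saving. Test that subset offline first, using EOG regression for blinks.
- Move consent and washing outside the booking.

Pilot a 90-minute slot before committing.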